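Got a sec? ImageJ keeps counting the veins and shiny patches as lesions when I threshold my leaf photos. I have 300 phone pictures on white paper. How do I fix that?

Threshold on colour rather than brightness. In Image > Adjust > Color Threshold, choose Lab. Brown lesions usually have higher a* than green tissue and veins, and an upper limit on L* removes glare. Outline the leaf first using saturation to exclude the paper, then use Analyze Particles with a minimum size to drop specks.

Tune this on ten varied photos, check it against a few hand tracings, then record a macro and run Process > Batch > Macro, saving the masks for inspection.

If the colours overlap, train Fiji's Trainable Weka Segmentation with lesion, healthy, vein, glare and paper classes. Pure white glare hides whatever is underneath, so exclude it from leaf area too. For future leaves, a flatbed scanner avoids most of the shine.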